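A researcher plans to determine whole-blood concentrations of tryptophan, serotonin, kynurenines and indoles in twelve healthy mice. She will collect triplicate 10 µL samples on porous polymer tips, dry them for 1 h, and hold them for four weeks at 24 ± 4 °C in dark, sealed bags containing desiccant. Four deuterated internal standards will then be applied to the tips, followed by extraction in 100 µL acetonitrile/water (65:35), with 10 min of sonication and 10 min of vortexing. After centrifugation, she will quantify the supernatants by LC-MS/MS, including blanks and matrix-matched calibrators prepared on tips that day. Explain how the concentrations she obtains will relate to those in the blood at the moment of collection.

The main thing to weigh is that your samples will age for four weeks while the calibrators and internal standards will not, so any storage loss passes straight into the result. Drying should largely stop enzymatic turnover within the first hour or so. Each tip holds about 8 µL of water, whereas a gram of desiccant can take up roughly 100 mg or more, so the bags should stay dry. Darkness removes photolysis, leaving slow oxidation in a solid matrix.

Oxygen will not run out, so the rate is what matters. Losing 15% in 28 days requires about 0.6% per day, and losing half requires about 2.5% per day. Those rates are easily reached by sensitive metabolites in solution, but reactions are much slower in desiccated blood. My rough expectation is a loss of between zero and 15% for most of the panel. Serotonin, and especially 3-hydroxykynurenine and 3-hydroxyanthranilic acid if included, are the likeliest to exceed that. Since every sample is stored equally long, storage time cannot create apparent differences between mice.

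I also wondered whether aged blood would release its analytes less readily than the freshly added standards. Tryptophan at roughly 50–100 µM amounts to only 0.5–1 nmol per tip, or 5–10 µM in the extract, far below its solubility. Small molecules diffuse about a millimetre in twenty minutes even without agitation, so sonication and vortexing in 35% water should leave only a modest shortfall.

Your concentrations should therefore be close to those at collection, generally within about 15% and tending slightly low, provided the calibration accounts for the endogenous analytes in its blood. They will be whole-blood values, so serotonin will include the large platelet pool. The plan is reasonable as it stands, with absolute values for the easily oxidised hydroxylated compounds being the least certain.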